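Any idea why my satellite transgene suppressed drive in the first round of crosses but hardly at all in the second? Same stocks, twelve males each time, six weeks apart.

My best bet is that the two sets of males differed in how they were bred or raised, assuming these are flies. First plot transmission per male beside each round's controls. If drive without the transgene also strengthened, suspect conditions or background. A mix of fully suppressed and unsuppressed males suggests something segregating, while a uniform shift suggests a maternal or environmental effect.

1. The cross direction or mothers changed. If suppression works through piRNAs, it may depend on maternal deposition, so a paternally inherited transgene can do much less. Check your records and use transgenic mothers of similar age.

2. Temperature or male age differed. Both can alter drive, and temperature can affect transgene expression. Raise everything in one logged incubator at 25°C, and mate males at three to five days old for a fixed period.

3. The males weren't genetically equivalent. A nonvirgin mother, misread marker, or segregating modifier or target satellite allele could do this within the same stocks. PCR the fathers for transgene and driver, and rederive lines from single chromosomes if results cluster by family.

4. The difference is sampling noise. A few prolific males can dominate pooled counts, and the first round may have overstated suppression. Treat each male as a replicate and test the interaction between transgene and round with a beta-binomial model.

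5. The transgene lost repeats or became silenced. This is less likely across a stock in six weeks, but satellite arrays can be unstable. Check array size by Southern blot and recover a backup stock or independent insertion if it has changed.

Next time, run both cross directions together, each with 15 to 20 transgenic males and matched nontransgenic controls, scoring about 100 offspring per male blind. Freeze each father after mating, and save testes from brothers. If neither direction suppresses and genotypes are correct, measure the satellite small RNAs in those testes. Their loss points to the transgene, while abundant RNAs point toward the driver or target chromosome.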